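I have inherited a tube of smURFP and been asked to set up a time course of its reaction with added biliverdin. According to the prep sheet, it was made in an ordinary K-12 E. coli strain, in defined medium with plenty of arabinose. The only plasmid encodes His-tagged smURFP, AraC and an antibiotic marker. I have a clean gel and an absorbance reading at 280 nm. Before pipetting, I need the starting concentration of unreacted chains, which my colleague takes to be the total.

Does all that arabinose complicate my starting point? It would if the cells had also expressed heme oxygenase. Then some chains would have picked up biliverdin during growth, from a small minority under strong induction to most under weak induction. I would need intact-protein mass spectrometry to learn how many remained empty.

This plasmid has no oxygenase, though, and nobody fed the culture pigment. Ordinary K-12 cells provide no useful supply of biliverdin. Induction therefore changed how much protein was made, with no appreciable loading for it to shift. My colleague's reading is right, and I can treat the chains as unreacted.

I will divide the blank-corrected absorbance at 280 nm by the path length and the extinction coefficient calculated for one tagged chain. That gives the chain concentration I need. Then I will dilute the protein, record a baseline, add biliverdin and follow fluorescence, with a biliverdin-only well for background. I see no reason to regrow the culture with less inducer or book the mass spectrometer before starting.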